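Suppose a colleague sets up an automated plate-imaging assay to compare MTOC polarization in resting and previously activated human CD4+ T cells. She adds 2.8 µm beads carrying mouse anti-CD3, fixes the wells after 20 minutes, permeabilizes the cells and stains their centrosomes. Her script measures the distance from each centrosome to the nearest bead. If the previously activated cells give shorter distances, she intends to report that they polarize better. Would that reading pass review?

It would not pass yet, because her script cannot tell whether a bead is outside the cell. Primary human CD4+ T cells can partly or fully engulf beads of this size within minutes. Shorter distances could reflect more polarization, more uptake or both. Resting cells can engulf stimulatory beads too, so both groups need checking. How much uptake biases such scores isn't established, and she has no standard correction to apply.

She needs fresh wells, since permeabilization lets antibody reach internal beads. Keeping her coating and timing, she should fix the cells and add fluorescent anti-mouse IgG before any detergent. Exposed bead antibody will label, and enclosed beads will stay unlabeled. Free beads provide the positive control. After adding a membrane or actin stain, she should inspect z-stacks of 50–100 contacts in each group and record each as external, deeply wrapped or enclosed. The middle category matters because a real synapse can wrap far around a bead.

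A workable bead format uses 4.5 µm anti-CD3 beads for 15 minutes at 37°C, counting an MTOC as polarized when it is less than 4 µm from the center of a confirmed external bead. Larger beads shouldn't be assumed to prevent uptake, so that format needs the same check.

The counts determine her next step. If uptake is rare and similar in the two groups, she can keep beads, restrict the script to external ones and state how many cells were excluded. If it is common or unequal, filtering could leave her comparing unrepresentative subsets.

In that event, she should stimulate both groups on flat anti-CD3-coated glass and take stacks of random fields, with non-activating adhesive wells to set any cutoff. She should score every cell, at least 70 per group, and base her claim on the fraction whose MTOC is centered and at the glass in both side views.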